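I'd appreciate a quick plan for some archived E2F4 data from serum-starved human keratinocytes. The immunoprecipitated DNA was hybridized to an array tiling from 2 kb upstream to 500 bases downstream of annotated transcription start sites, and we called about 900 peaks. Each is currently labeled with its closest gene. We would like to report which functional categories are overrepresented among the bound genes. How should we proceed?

Go ahead with the labels you have. Closest-gene labels become unreliable when many peaks lie more than 5 kb from a start site. That calls for enhancer links at their original boundaries, with the nearest gene covering whatever remains unlinked. Your array measured only promoters, so it produced no such peaks.

Confirm that the coordinates and annotation share a genome build, and count each bound gene once. Run a standard overrepresentation test against the genes adequately represented on the array, and report categories passing a false discovery rate of 0.05.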